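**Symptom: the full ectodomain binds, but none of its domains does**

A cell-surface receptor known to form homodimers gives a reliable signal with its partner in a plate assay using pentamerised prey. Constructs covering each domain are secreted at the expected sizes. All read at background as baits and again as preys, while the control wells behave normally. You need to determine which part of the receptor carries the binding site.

**Possible cause:** The plate may have missed a functional domain. Such a fragment can show roughly intact affinity when immobilised for surface plasmon resonance (SPR). Pentamerisation may fail to replace a lost dimer contact, whereas a crowded chip might allow pairing. SPR also avoids washes. Neither explanation is established.

**Remedy:** Run SPR on every negative domain before engineering dimers or proposing a composite site. Do not save the instrument for confirming hits.

1. Load a streptavidin chip with about 150 response units of tag-only reference. Capture each biotinylated domain and the full ectodomain to a level of reference capture × construct mass / reference mass.
2. Gel-filter the partner, ideally a monomer, directly before the run. Aggregates and multimers make binding look too tight.
3. Inject from about one tenth to ten times the intact KD, using 20 µl/min for equilibrium or 100 µl/min for kinetics.
4. Subtract the reference and fit plateaus to R = Rmax × C / (KD + C), where C is the injected concentration. Compare KD and dissociation rate with the full ectodomain in the same orientation.
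5. Calculate expected Rmax as captured response × partner mass / fragment mass. A much lower fitted value with normal KD suggests a partly active surface.
6. Retest negatives at greater density, raising the reference to match.
7. Confirm that duplicates overlay after regeneration, and repeat with independent protein batches.

**Reading the outcome:** A domain with specific, saturable binding near intact affinity contains the main site, despite its plate result. This does not prove that it binds as a monomer.

**If the problem persists:** Recovery is not guaranteed, as the evidence rests on a single receptor. Check folding and oligomeric state, then move to adjacent pairs and forced dimers. Some tandem repeats bind only together and fail individually in both assays.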